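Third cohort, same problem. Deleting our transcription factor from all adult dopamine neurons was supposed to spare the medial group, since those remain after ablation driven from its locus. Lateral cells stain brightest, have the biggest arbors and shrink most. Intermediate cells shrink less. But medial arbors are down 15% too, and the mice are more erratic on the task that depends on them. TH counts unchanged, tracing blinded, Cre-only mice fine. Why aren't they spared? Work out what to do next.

My best bet is that the medial cells express the factor at a low level and need it. Surviving ablation only shows that they escaped the threshold for recombination or killing, whereas your deletion removes the gene however weakly it is expressed. A weakly active locus may make too little toxin to kill a cell but enough factor to maintain its arbor. Shrinkage that tracks staining intensity fits this well.

Start with spare control and knockout sections. Run RNAscope or BaseScope against the deleted exon, with Th, and quantify all three groups, recording each cell's position and signal above background. Also reimage the antibody with exposure set for medial cells. Medial signal that disappears in the knockout establishes expression. Then check whether your medial tracings show the most shrinkage where control expression is highest.

If the factor is there, inject dilute AAV-Cre and a Cre-dependent membrane label medially in floxed and wild-type mice, then trace at your usual interval. Shrinkage in isolated deleted cells shows a direct requirement. Follow with fuller medial deletion or rescue to test the behavior, which could also reflect lateral dysfunction.

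If medial cells are truly negative, or sparse deletion does nothing, the likeliest cause is a secondary effect of the altered lateral circuit. Delete laterally only and trace the untouched medial cells. A later onset medially would also point that way.

I'd hold off on a fourth identical cohort, and stop using the medial group as an internal control, since normalizing to it understates the other effects.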